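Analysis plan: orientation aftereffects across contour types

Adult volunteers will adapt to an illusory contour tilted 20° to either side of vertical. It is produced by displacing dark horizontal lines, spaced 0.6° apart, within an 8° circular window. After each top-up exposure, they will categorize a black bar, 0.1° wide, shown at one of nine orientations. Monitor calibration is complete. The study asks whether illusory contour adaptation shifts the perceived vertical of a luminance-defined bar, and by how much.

The conventional analysis measures the shift on uniform gray and divides it by a within-class aftereffect, which confounds contour type with background. Losing the inducing lines can reduce transfer to nearly zero despite equal mean luminance, while the denominator suffers no such loss. Our primary estimate will therefore come from a test background resembling the adaptor's.

**Displays.** Four backgrounds will be equated for mean luminance.

1. The main matched background will reproduce the inducers' orientation, width, spacing and luminance, plus the field luminance and window. Its lines will be continuous, lie midway between the adapting lines, and pass behind the bar.
2. A second matched background will exclude intersections through a clear strip 0.5° wide. Line ends will be jittered by up to 0.3° to prevent a contour from forming.
3. One mismatched background will contain short vertical lines with the same total length as in background 2, positioned with jitter so that gaps give no orientation cue.
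4. The other mismatched background will be uniform gray.

**Estimation.** Each volunteer will complete unadapted baselines on all backgrounds and counterbalanced adaptation blocks. We will fit P(clockwise) = 1/(1 + exp(−a(x − b))), where x is bar orientation, b is perceived vertical and a is the slope. The aftereffect is adapted b minus baseline b for the same background, removing additive biases caused by the lines. Signs will be aligned across adaptor directions.

**Primary contrast.** Within each volunteer, we will subtract the mean mismatched aftereffect from the mean matched aftereffect, and report the group difference with its confidence interval. Backgrounds 2 and 3 will also be compared directly. Bar-to-bar adaptation will provide a reference, which we expect to exceed even matched transfer considerably.

**Checks and limits.** Slopes will be compared to assess whether texture merely impairs discrimination. A null on gray alone will not be interpreted as showing separate mechanisms. Existing evidence is slight and offers no established mechanism or similarity measure, so a pilot will guide sample size. Conclusions will be restricted to black bars.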